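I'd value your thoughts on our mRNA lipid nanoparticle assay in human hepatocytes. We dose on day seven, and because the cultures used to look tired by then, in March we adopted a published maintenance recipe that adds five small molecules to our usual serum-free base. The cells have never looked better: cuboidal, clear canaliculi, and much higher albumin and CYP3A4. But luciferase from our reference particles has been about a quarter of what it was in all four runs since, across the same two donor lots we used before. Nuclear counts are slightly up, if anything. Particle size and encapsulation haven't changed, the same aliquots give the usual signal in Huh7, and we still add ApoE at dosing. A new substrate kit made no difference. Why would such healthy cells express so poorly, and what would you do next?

My best bet is that the new medium has reduced particle uptake or endosomal escape. Well-polarised, quiescent hepatocytes can be harder to transfect than the spreading, dedifferentiating cells you had before, and your controls largely clear the particles, donors and substrate.

I'd consider three causes, in this order:

1. Delivery has fallen with the change in cell state. Tight junctions may restrict access to basolateral LDLR, or altered cholesterol handling may lower LDLR and change endosomal trafficking. Extra ApoE can't compensate for missing receptors, but earlier dosing may help.
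2. One additive, or the combination, is interfering directly. If this is the 5C recipe, I'd suspect forskolin first, since cAMP can dampen mTORC1 and translation. Omitting it around dosing may be enough.
3. Expression peaks at a different time. Reading at 6, 24 and 48 hours will show whether you need to move the endpoint.

I'd run one plate with one donor, comparing the old medium, the new medium, and the new medium with additives withdrawn either at dosing or 48 hours before. Dose triplicates on day seven at three particle concentrations and normalise to nuclei. In parallel wells, deliver the same mRNA with a reagent such as MessengerMAX. If cells allow, add five conditions that each omit one compound.

Rescue by withdrawal at dosing suggests a direct drug effect, while slower recovery suggests cell state. If reagent-delivered mRNA expresses equally in both media, the problem is specific to your particles' delivery. If both signals fall, suspect translation or a shared endosomal barrier. Follow up with DiI-labelled particles, since less internal fluorescence points to uptake, while normal fluorescence puts the block downstream.

I'd adopt the shortest withdrawal that restores signal while preserving albumin and CYP3A4. If none does, try each compound singly in your old base, as one may maintain the cells well enough. Choose by luciferase too, since better differentiation needn't mean a better assay. Additives that help alone can do poorly together. That may not apply to your particles, so check any mixture against both the base and its best single ingredient.

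Failing that, dose on day two or three, or accept the lower signal if it's comfortably above background. Before pooling with pre-March data, check that a few known strong and weak formulations still rank the same way.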